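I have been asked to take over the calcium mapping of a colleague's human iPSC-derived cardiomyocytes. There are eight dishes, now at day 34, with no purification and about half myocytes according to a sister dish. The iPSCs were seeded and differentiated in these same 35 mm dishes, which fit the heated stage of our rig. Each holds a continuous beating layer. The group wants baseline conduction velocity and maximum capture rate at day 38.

Does their age give me any reason to change the plan? Mixed cultures like these can cause trouble when they are dissociated after about day 20. They tend to settle into badly connected clumps, and the resulting slow, broken waves can pass for a property of the line. If I needed to build new sheets, I would want them seeded on days 12-18 and left for at least 10 days.

These cells, though, will be recorded in the dishes where they differentiated. Nobody has taken the layers apart, and I do not need to, so they have no connections to rebuild. Being 38 days old at recording does not create that problem.

I will therefore keep feeding them and map on the requested date. I will load the calcium dye, pace at 60 and 100 bpm, and confirm that every stimulus produces a continuous wave. Then I will calculate velocity from distance and activation time, and raise the rate until 1:1 capture fails. I can book the rig today.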